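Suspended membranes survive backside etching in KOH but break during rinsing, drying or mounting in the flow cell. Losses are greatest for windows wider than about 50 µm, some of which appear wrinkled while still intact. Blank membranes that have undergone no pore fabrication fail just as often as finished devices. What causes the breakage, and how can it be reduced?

The likeliest cause is compressive stress in the membrane stack. Wrinkles mean the film has buckled, which concentrates stress at folds and edges, and surface tension or small pressure differences then break it. Since blanks fail equally often, you can leave the pore process alone.

I'd work through these changes in order.

1. Shrink the windows. Use arrays of 20 to 30 µm squares or slots that narrow, since the short span largely sets buckling and burst pressure. Allow for wafer thickness variation, because 10 µm changes a KOH window's width by about 14 µm.
2. Remove the source of compression. If you use SOI, suspect the buried oxide, which carries roughly 300 MPa. Strip it in buffered HF, with full HF precautions, after rinsing and before any drying. Keep any compatible frontside coating on as support until then. For deposited films, adjust deposition or annealing toward mild tension.
3. Rinse and dry gently. Move chips vertically and slowly between still baths, finish in isopropanol, and let them dry on edge without a nitrogen jet. Never sonicate. Use critical point drying if losses persist at this step.
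4. Reduce mounting loads. Use flat, soft gaskets with a hard stop so tightening cannot bend the chip. Prewet with isopropanol, fill both sides together, and keep vents open while connecting tubing, since closing a fitting on trapped liquid creates a large pressure spike.

To find which matters most, photograph a dozen blanks under a reflected-light microscope after each step. Wrinkles that vanish when the oxide is stripped implicate the oxide, while remaining wrinkles suggest compression in the membrane itself. Wrinkles appearing on clamping point to the cell, and flat windows lost during drying point to surface tension.

If you need wide windows, add a support grid of low-stress tensile silicon nitride, a few hundred nanometers thick with 10 to 20 µm openings. Burst-test a few blanks and operate below about a third of the lowest failure pressure.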